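A separation reports how far something travels, and different substances can travel equally far. Researchers seeking the plant hormone auxin in Trichoderma fungi meet this on chromatography plates, where another metabolite can stop level with the standard. It gives itself away by staining a different colour and failing to strengthen when the fungus is fed auxin's precursor. In any field, position alone tends to flatter the expected molecule.

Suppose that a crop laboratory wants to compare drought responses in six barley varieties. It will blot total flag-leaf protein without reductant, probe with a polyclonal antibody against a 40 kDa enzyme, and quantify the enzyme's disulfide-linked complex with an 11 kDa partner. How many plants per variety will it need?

The complex, like auxin, would be recognised by its location, and its potential double is the plentiful Rubisco large subunit at 50–55 kDa. More plants could simply yield a more precise overestimate. Unlike the fungal spot, this double would have no telltale colour, since one antibody would produce both signals.

Thin evidence from Arabidopsis indicates that leaving out reductant can increase nonspecific staining of Rubisco, by an unknown mechanism. In barley that remains a suspicion, but it should be the first explanation considered for a band there that reduction removes.

Run a pilot before counting plants. Overlay the signal on a total protein stain, then compare unreduced extract before and after Rubisco depletion, checking that the enzyme is retained. Background should fade with Rubisco. Calculate replication only from a signal shown to contain the enzyme.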